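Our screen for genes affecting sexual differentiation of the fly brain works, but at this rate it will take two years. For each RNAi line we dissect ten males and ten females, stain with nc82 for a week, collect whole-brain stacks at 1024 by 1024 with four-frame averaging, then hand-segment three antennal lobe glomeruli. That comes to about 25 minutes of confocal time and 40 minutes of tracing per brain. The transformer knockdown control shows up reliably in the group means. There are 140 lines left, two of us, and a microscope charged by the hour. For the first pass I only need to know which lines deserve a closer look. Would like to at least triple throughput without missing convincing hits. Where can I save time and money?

I'd replace tracing with blind scoring by eye and start with five brains per sex. Three protocerebral regions are visibly larger in males in raw nc82 slices and separate the sexes better than glomeruli: the arch above the central complex, the ring around the mushroom body peduncle and the lateral junction where they meet. Learn them from controls at matching depths, then call each brain male, female or unsure.

Try 512 by 512 over the central brain, with no averaging and 1.5 to 2 µm steps. About 5 minutes each for imaging and scoring would cut those steps from roughly 22 hours per line to under 2.

Before switching, test this on your existing data. Downsample and code the stacks, repeatedly draw five brains per sex, and see how often you catch transformer and any weaker hits. Controls should be sexed almost perfectly, but partial changes can pass as normal by eye. Flag any mismatched or unsure brains, and accept retesting 15 to 20% of lines.

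If weak or lobe-specific hits slip through, also measure DA1. Trace every third slice and interpolate, using Labkit-assisted or manual outlines in Fiji, or 3D Slicer. Normalising to a rough whole-lobe volume helps exclude lines that just make small brains. Set a generous threshold, such as a shift in either sex of a third of the normal sex difference. If that is unreliable, add VA1v or go to seven brains.

Dissection will then be your bottleneck, so stagger batches, keeping the dorsal brain intact. Try two days each in primary and secondary, but no less, as deep staining must be even. Stain the sexes together only if you can still identify them independently of brain anatomy, and include transformer and a negative control in every batch, scored blind.

Dissect a few spares and keep the slides cold and dark. Borderline lines can then be extended immediately, with your full protocol reserved for fresh crosses of the hits.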